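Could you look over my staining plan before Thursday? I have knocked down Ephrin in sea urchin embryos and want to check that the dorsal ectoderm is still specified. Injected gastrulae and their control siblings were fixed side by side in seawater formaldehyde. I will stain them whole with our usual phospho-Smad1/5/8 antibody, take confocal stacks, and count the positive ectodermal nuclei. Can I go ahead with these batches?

Seawater formaldehyde is the standard choice, and its weakness is that it loses cytonemes, the thin basal projections carrying most Ephrin signal. Mapping that ligand's reach therefore calls for 20 minutes in formaldehyde buffered with PIPES, EGTA and magnesium (PEM). Your readout is nuclear, however, so none of the signal you are counting sits on those projections.

Use the batches you have. Stain both groups together, image through the whole ectoderm with matching settings, and count positive nuclei blind to treatment. Then compare their number and position between knockdowns and controls.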